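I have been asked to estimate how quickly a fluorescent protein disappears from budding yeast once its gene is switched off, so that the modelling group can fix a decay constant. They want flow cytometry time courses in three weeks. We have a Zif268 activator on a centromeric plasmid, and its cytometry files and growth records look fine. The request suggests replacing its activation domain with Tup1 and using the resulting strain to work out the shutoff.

Before I can fit any decay, I need cells that grow normally, because division dilutes the protein. The healthy activator does not promise that. Zif268–Tup1 can leave no pickable colonies, even at moderate expression. Its nine-base site occurs by chance roughly 90 times in the genome, and silencing one essential gene could be enough. That explanation is inferred and the growth evidence is thin, but I won't stake three weeks on this fusion.

I will use TetR, whose operator spans 19 bases. I'll join TetR, a linker with an SV40 nuclear localisation signal, and Tup1, in that order, under the HAC1 promoter. Four tet operators go into the reporter's promoter, and that reporter without repressor becomes my baseline.

I'll book the cytometer only after colonies appear in the usual two or three days in our final strain. Then I'll confirm that 50 µM tetracycline restores fluorescence, wash it out and follow the decline, allowing for a lag before repression resumes. I'll inspect single cells, since a bright minority would look like protein that never decays.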